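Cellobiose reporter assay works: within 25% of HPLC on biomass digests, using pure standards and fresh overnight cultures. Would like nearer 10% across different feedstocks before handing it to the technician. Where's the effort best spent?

I'd put the effort into calibrating in the digest matrix. Pure standards miss the effects of glucose, inhibitors and colour, which vary by feedstock and are the likeliest source of your remaining error.

1. Find out whether you have bias or scatter. Plot your existing reporter to HPLC ratios by feedstock, concentration and day. Consistent feedstock offsets point to matrix effects, while whole plates shifting points to the cultures. Check HPLC repeatability too, as 5% error there takes up much of your target.

2. Run dilution and spike recovery on three or four contrasting digests. Try 2-, 5-, 10- and 20-fold dilutions, each with and without a known cellobiose addition. Choose the least dilution giving 90 to 110% recovery and agreement with the next dilution. If one works for everything, that is your simplest protocol.

3. Where dilution isn't enough, make standards in a matched matrix with little or known cellobiose. For unfamiliar or variable feedstocks, use standard addition with three spike levels within the linear range. This corrects suppression but not a response to other sugars, so test glucose and cellotriose if results run high. If they run low, check whether the error tracks glucose.

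4. Standardise the cells. Start overnights from single-use frozen aliquots, dilute back to a fixed OD and read at a fixed time. Run triplicates and a full curve on every plate, subtract cell-free digest blanks, and quantify only in the middle of the curve.

5. Stop the digests properly. Residual enzymes keep making or consuming cellobiose during the assay, so heat at about 95°C for 10 minutes, clarify, and use that same sample for both methods.

For handover, have the technician run about ten new digests blind on three days against HPLC. Include a frozen reference digest on every plate, with written limits for repeating a run. Any feedstock that still misses can get a validated correction factor or stay on HPLC.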